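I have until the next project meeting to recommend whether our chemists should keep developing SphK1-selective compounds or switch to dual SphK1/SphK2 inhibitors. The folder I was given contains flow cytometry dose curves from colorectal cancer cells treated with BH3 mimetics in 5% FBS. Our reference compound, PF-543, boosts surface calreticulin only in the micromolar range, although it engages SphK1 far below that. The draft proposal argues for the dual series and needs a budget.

I will recommend repeating the isoform test in delipidated serum before we commit any chemistry to SphK2. The proposal depends on the idea that blocking SphK1 alone was tried and failed. But those cells sat in serum containing sphingosine-1-phosphate (S1P), which can signal at their surface or enter them however completely we inhibit its synthesis. Our engagement data cannot exclude that, and neither would a serum-binding measurement.

Here is the work I will request. We plate in complete medium, wait 24 hours and rinse. Half the wells then receive their treatments in 5% delipidated FBS and half in 5% ordinary FBS, ideally from one lot. We find a submaximal mimetic dose for each, as cells may be more sensitive without serum lipids. For the delipidated arm, we start around 0.25 µM ABT-263 and 0.125 µM AZD-5991. We run the PF-543 series with and without mimetics for 20–24 hours. Enhancement is the combination's signal divided by that of the mimetics alone in the same medium.

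The decision rests on 100 nM, because 5 µM cannot distinguish the isoforms. Any gain may be modest, perhaps less than a doubling, so we need enough replicates to see it.

If 100 nM works in delipidated serum, SphK1 inhibition looks sufficient in that setting, and the existing curves do not establish a need for dual compounds. If we still need micromolar drug with SphK1 demonstrably inhibited, SphK2 deserves attention, along with off-target effects. Either way, I want genetic confirmation in delipidated serum. Micromolar ABC294640 cannot settle it, since it also engages SphK1.

I must tell the meeting that the masking idea rests on thin evidence from one cell line. Stripping serum removes other lipids and could shift free drug levels, so I will budget for adding back albumin-bound S1P at our ordinary medium's measured concentration. That should suppress the nanomolar effect if the idea is right. Even then, I cannot promise nanomolar efficacy in an animal, where S1P can be plentiful.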